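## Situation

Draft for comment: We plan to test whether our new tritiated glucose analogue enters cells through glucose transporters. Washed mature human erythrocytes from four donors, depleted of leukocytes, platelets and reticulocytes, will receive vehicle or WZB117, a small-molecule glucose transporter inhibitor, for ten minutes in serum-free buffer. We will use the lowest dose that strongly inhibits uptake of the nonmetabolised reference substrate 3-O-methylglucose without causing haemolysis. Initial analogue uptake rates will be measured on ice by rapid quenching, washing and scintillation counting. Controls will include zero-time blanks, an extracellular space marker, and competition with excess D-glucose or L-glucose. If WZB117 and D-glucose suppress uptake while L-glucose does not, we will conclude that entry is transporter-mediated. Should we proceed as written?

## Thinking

What I will actually record is tritium remaining with washed cells after a short incubation. For that to mean transport, label has to cross the membrane, stay inside during washing, and fall with inhibitor because its route was blocked.

Could the counts be sitting outside? The space marker and zero-time blanks cover trapped medium and immediate sticking. Binding to the transporter itself is more interesting, since I know red cells are rich in GLUT1, and both D-glucose and WZB117 might displace a bound analogue. But sugars generally bind weakly and would wash off, and rapid binding should give an offset, whereas I am measuring a rate. Leakage during washing would mostly shrink a real signal, and the reference substrate will show whether the quench retains sugar.

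Could WZB117 lower the counts indirectly? In growing cells treated for hours, I would worry about altered transporter expression, cell number or viability. These cells have no nuclei or ribosomes, the other blood cells have been removed, and exposure lasts ten minutes. The dose is also chosen to avoid haemolysis, so lost cells are an unlikely explanation.

Metabolism might fool me if the analogue diffused in and was then trapped by hexokinase, where D-glucose would compete and L-glucose would not. Yet initial rates on ice leave little room for phosphorylation, and WZB117 would have to block that trapping as well. Its dose is set using a sugar that is not metabolised, which ties its action to transport in these very cells.

Excess sugar could shrink the cells, but L-glucose imposes at least as much osmotic stress. A nonspecific membrane effect of the drug would likewise fail to explain stereoselective competition. Nor should the cold hide a reasonable substrate, since human red cells are known to transport glucose measurably on ice.

None of these alternatives plausibly produces the whole pattern, and the claim is only that entry is transporter-mediated. I am confident that the design supports that conclusion in erythrocytes, and I would proceed as written.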